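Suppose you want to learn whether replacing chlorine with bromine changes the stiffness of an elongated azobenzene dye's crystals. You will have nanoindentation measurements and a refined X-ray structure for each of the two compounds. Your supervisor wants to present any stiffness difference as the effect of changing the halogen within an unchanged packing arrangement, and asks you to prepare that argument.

**1. What does the argument depend on, and why is a default software match insufficient?**

The crystals must be isostructural, or packing changes along with the halogen. XPac can find 3-D similarity using only alternate molecules. For very elongated molecules, Mercury's 15-molecule default can match fully within a double layer despite different stacking.

**2. What should you do first?**

Compare corresponding core atoms in XPac at default settings, and look for omitted molecules. Then overlay 20 molecules in Mercury, allowing molecular differences, with 20% distance and 20° angle tolerances. View the cluster, and go to 30 if it stays within a double layer.

**3. Is that certain to work?**

No. The pairing is usable for chalcones, but hasn't been shown to give fewer false matches than either default alone. Whether 20 or 30 molecules suffice for azobenzenes is unsettled, so judge by what visibly superimposes. Argue from unchanged packing if XPac's 3-D match omits nothing and a complete overlay holds past a double layer. If the arrangements clearly differ, present stiffness as potentially reflecting both halogen and packing.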